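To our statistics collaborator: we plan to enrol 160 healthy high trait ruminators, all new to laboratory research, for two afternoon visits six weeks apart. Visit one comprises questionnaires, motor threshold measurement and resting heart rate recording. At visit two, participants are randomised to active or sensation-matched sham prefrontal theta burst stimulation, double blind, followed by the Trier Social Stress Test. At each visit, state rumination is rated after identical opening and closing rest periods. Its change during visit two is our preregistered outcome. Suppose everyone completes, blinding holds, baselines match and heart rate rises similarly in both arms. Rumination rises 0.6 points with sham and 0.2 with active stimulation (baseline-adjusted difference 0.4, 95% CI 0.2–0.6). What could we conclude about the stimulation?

The sham group rises by 0.6 points and the active group by 0.2, with an interval for the difference that excludes zero. I first want to know whether anything besides stimulation could readily explain that gap.

Randomisation, matched baselines and complete follow-up leave little room for selection effects. Recruiting high ruminators invites regression to the mean, but equally in both arms. Unfamiliarity with the laboratory is also shared, while successful blinding and matched sensations make expectancy an unlikely explanation. The outcome was preregistered, so I am comfortable reading the contrast causally.

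Similar heart rate rises suggest that both arms were comparably aroused. They don't establish identical psychological stress, or show that stimulation acted directly on a rumination circuit, but they take nothing away from the difference.

Next I ask what exactly was reduced. It is tempting to say rumination caused by the stress test, yet everyone who received stimulation also took that test. Suppose active stimulation lowers rumination by 0.4 points on any afternoon, and the stressor adds 0.6 in both arms. That would produce exactly these results, without any change in sensitivity to stress.

Could visit one separate those accounts? It has the same rest periods and ratings, so it resembles a control day. However, nobody receives the randomised stimulation then, so it cannot show what that stimulation does without stress. Nor is it necessarily neutral, since questionnaires and a first motor threshold measurement could provoke rumination in newcomers. Subtracting its change would not supply the missing comparison, which is active against sham without a stressor.

I would conclude that, in healthy high trait ruminators undergoing this stress procedure, active stimulation reduced the rise in state rumination by about 0.4 points relative to sham, with values from 0.2 to 0.6 reasonably compatible with the data. My one precaution would be to state that the design cannot establish whether the effect is specific to stress. Under your assumptions, I am confident in that short-term causal conclusion.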